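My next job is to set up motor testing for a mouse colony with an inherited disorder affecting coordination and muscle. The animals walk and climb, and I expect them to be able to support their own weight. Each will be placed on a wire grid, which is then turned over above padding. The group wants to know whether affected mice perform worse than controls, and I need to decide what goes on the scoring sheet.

An ataxic mouse can hang about as long as a healthy one while behaving quite differently. In 16-week-old woozy (Sil1 mutant) mice, the hindpaws mostly stay attached and the animal pauses about three times a trial. Heterozygous controls rarely stop, and they let go with their hindlimbs roughly twenty times as often. A stopwatch misses that impairment, and calling each release a grip failure makes the healthy mice look worse.

So my sheet needs more than latency.

1. I'll film each trial to a 120 s cutoff and give coded videos to an observer who doesn't know the groups.
2. The observer will count a release whenever the hindpaws leave the grid while the forepaws hold. Releases never enter an error total. Missed grasps and grip loss leading straight to a fall get their own tallies.
3. We'll count immobility episodes and sum their duration. Woozy pauses average just under 3 s, so a 3 s minimum could lose many. I'll try 1 s and inspect coded pilot videos before fixing it.
4. I'll record latency and how many mice reach the cutoff.
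5. If hang times differ, I'll divide counts and immobile time by time spent hanging.

Better motor ability is the likely reason for more releases, although exploration may play a part. The release difference is established only with sexes pooled, whereas immobile time separates the groups in each sex.

For another model, another age or releases in one sex, I need a check. I'll calculate Spearman correlations with beam-walking missteps within each genotype. Fewer missteps with more releases, and more missteps with more immobility, would support my reading, and opposite trends would count against it. In markedly weak mice, dangling may well mean impairment and latency may serve better.

Since ours should hang well, I'll report all three measures separately, provisionally treat releases as good and immobility as bad, and book the beam.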